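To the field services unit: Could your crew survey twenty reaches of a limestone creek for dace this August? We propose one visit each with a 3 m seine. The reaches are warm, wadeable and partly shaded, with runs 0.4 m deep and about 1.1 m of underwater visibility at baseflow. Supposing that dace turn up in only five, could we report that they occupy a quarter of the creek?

Reply: That calculation treats a failure to capture as proof that nothing was there. Where the quarry is quick and the gear is small, a catch reflects both presence and the chance of getting away. Dace probably dodge a short net, although that explanation is untested. Five reaches would therefore be a minimum, and you might describe a widespread fish as a local one. If one visit had, say, a 30% chance of finding them, five positives would be about what you'd expect from seventeen occupied reaches.

We suggest booking snorkelers. Your water may seem too hazy, but haze cuts into seine detection as well, and snorkeling still tends to come out ahead at around 1 m. It often finds such fish two to three times as frequently, and it benefits from runs as deep as yours, which a seine does not. We would swim 100 to 200 m per reach, heading upstream at 2 m per minute, on at least two dates. We would log clarity, depth, velocity and temperature each time, and fit an occupancy model that allows for missed fish before quoting any fraction.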